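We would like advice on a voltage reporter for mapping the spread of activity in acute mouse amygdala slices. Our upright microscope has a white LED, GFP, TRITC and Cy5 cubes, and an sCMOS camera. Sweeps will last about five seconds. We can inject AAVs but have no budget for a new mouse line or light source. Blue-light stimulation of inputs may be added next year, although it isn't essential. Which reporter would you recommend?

I'd use ArcLight, delivered by AAV and imaged through your GFP cube. It is well established for population recordings, works at LED intensities, and is photostable enough for five-second sweeps once you correct for drift. Its response takes around ten milliseconds or more, which blurs spikes but suits mapping where synaptic activity spreads. It dims on depolarization.

For the basolateral amygdala, start with AAV1 or AAV9 and a CaMKII promoter, or use synapsin to include inhibitory populations such as the central nucleus. Inject about 200 to 300 nl at a titre of a few times 10^12 genomes per ml, and allow three to four weeks. Check coverage in a couple of pilot mice, because the edge of expression can masquerade as the edge of activity.

Use the highest numerical aperture available at 4x to 10x, bin the camera, and acquire at 200 to 500 Hz. Expect changes of around a percent or less, and begin by averaging 10 to 20 sweeps with interleaved blanks to correct bleaching. A field electrode helps validate the signal, since slow components can include pH and scattering changes.

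If millisecond latencies matter, choose a faster green sensor such as JEDI-1P, preferably without soma targeting if you want dendritic signals. If you don't need cell specificity, the dye di-4-ANEPPS is a good alternative, with fast responses, even coverage and no surgery. It is usually workable through a TRITC cube, though better with a long-pass emission filter.

The catch with green sensors is that their excitation light also activates channelrhodopsin. As blue stimulation is only a possibility, I'd accept that for now. If it becomes definite, try the near-infrared dye di-4-ANBDQBS, checking your Cy5 filters and red LED output first, and arrange a way to deliver blue pulses during imaging. I'd avoid Archon and QuasAr, which are dim and generally need much more red light than a white LED provides. Archon1's reputation for photostability applies to laser-lit single cells, and in LED-lit tissue its baseline may drift more than ArcLight's, so check unstimulated sweeps if you do try it.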